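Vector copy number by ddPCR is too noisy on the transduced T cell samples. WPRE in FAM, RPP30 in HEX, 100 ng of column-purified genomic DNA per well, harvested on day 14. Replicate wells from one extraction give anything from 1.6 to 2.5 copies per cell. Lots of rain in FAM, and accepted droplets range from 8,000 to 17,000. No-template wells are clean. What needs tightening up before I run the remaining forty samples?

I'd digest the DNA first, since 100 ng of intact genomic DNA is viscous enough to cause uneven droplets and rain. Add about 5 units per reaction of an enzyme such as HindIII or EcoRI, checking that it cuts neither amplicon, and drop to 30 to 50 ng.

Next, tighten droplet handling. Mix thoroughly, avoid bubbles, transfer slowly, and hold the plate at 4°C for 30 minutes after cycling. Reject wells below 10,000 droplets.

If FAM still rains, run a 55 to 63°C annealing gradient with a 2°C per second ramp, and try 45 cycles.

Before committing the forty, compare one sample digested and undigested in quadruplicate, with consistent thresholds, aiming for a CV under 10%. Carry that sample on every plate, along with untransduced DNA.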